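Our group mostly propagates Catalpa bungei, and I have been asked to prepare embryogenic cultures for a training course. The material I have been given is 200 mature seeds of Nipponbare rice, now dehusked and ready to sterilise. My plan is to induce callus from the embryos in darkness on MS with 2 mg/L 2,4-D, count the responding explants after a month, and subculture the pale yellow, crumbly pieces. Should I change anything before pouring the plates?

Go ahead with 2,4-D and select the pale yellow, friable, nodular callus as planned. The time to reconsider is when you culture mature Catalpa bungei embryos. For them, 2,4-D with little cytokinin tends to give brown tissue that dies, so you would use a benzyladenine-rich medium and keep compact green callus. Your seeds are rice, whose scutellum readily forms embryogenic callus on 2 mg/L 2,4-D. Separate that callus from the grain and shoot, discard brown or watery portions, and move it to fresh medium every two to three weeks.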